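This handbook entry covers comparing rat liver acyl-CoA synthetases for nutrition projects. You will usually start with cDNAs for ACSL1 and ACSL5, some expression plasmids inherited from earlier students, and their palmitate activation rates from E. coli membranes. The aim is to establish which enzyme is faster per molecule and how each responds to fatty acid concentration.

1. **Read each plasmid through to its stop codon.** A short C-terminal tag can cut activity to roughly a tenth of the N-terminally tagged level in human ACSL6, probably by obstructing domain closure. The remaining activity looks normal, so unequal losses could silently reverse your ranking.
2. **Place hexahistidine and a linker before the full-length protein, and add nothing after it.** Avoid N-terminal deletions, which can themselves alter kinetics.
3. **Grow new, inherited, untagged and empty-vector strains individually.** An impaired enzyme can inhibit a co-expressed partner.
4. **Use one anti-ACSL antibody for all versions of each enzyme, calibrated against known amounts.** Include the 140 kDa band, because dimers survive mild SDS.
5. **Assay with about 0.1 mM Triton X-100, 1–20 mM ATP and under 20% conversion.** This limits inhibition and depletion.
6. **Fit background-subtracted rates per enzyme, and compare constructs.** Reports from other groups are mixed, so test the penalty for each rat enzyme. Untagged values take precedence.
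7. **Check the constructs behind literature values.** They may carry the same handicap.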